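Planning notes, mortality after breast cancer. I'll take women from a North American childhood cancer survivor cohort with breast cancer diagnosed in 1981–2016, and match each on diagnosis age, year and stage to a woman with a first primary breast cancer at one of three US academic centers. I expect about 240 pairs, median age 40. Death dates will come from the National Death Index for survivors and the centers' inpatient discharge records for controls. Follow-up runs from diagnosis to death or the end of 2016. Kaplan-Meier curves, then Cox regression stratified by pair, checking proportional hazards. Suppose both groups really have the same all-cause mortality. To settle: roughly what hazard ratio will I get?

With equal true mortality I should get a hazard ratio of 1, provided I detect deaths equally well in both groups. Academic centers might have unusually good outcomes, but I've stipulated equal mortality, so that can't contribute here.

The death records are another matter. The National Death Index captures nearly all US deaths, whereas discharge records capture only deaths during an admission to those centers. A control who dies at home, in hospice or at another hospital will appear alive through 2016. The observed ratio will be roughly the reciprocal of the fraction of control deaths I capture, and staying near 1 would require almost all of them. My rough estimate is 20 to 40%, since most cancer deaths occur outside hospital and some hospital deaths happen elsewhere. Dead controls left at risk inflate the ratio a little further. Neither pair stratification nor a proportional hazards check fixes this.

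I should therefore expect a spurious hazard ratio of roughly 3 to 5, with the exact value depending on capture. To recover a value near 1, I need to link the controls to the National Death Index too, using the same matching rules and cutoff, and restrict both groups to US residents.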